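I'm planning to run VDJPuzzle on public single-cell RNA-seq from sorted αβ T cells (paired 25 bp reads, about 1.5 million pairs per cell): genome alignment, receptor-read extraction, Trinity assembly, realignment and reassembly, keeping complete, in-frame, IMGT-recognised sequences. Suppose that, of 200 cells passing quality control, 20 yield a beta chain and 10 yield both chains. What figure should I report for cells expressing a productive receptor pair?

Report 10 of 200 (5%) as the paired-chain reconstruction rate, with 10% for beta, and give no figure for how many cells express a productive pair. Nearly all mature αβ T cells do, because they need one to survive selection.

The likely cause of the shortfall is your 25 bp reads. Trinity's default k-mer is also 25 bases, leaving essentially no overlap to exploit within a read, and reads covering the rearranged junction align poorly to the genome. Assembly across CDR3 therefore usually fails, even at 1.5 million pairs. Treat the other cells as unresolved, and use data with longer reads, ideally 75 bp or more, to recover their receptors.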